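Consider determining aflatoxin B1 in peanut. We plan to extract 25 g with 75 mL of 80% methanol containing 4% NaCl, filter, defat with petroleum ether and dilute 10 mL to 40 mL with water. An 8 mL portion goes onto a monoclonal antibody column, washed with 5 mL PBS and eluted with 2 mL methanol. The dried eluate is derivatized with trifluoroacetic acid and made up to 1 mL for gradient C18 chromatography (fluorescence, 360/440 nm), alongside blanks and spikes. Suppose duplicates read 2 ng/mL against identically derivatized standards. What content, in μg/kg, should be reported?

The calculation follows the mass of peanut represented at each step. Extracting 25 g with 75 mL gives 0.333 g/mL, so 10 mL represents 3.33 g. After dilution to 40 mL, the 8 mL loaded represents 0.667 g. All of the eluate is dried and made up to 1 mL, so the 2 mL elution volume does not enter the calculation.

Co-extracted peanut components could inflate the reading if they fluoresced at the same retention time. To matter, they would have to survive defatting, remain on the antibody column through the wash, co-elute with derivatized B1 and give an appreciable fraction of its signal at 360/440 nm. That combination is unlikely, and a blank peanut extract would reveal a general matrix interference.

Losses during cleanup also appear modest. The fourfold dilution lowers methanol to about 20%, which aflatoxin antibody columns generally tolerate, and 2 ng is well below their usual capacity. B1 strongly favours aqueous methanol over petroleum ether, and the spikes will measure overall recovery. Conversion to the more fluorescent B2a needs no correction because the standards are treated identically.

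The final solution contains 2 ng/mL × 1 mL = 2 ng, from 0.667 g of peanut, or 3 ng/g. The content should be reported as 3 μg/kg aflatoxin B1, uncorrected for recovery, with the spike recovery stated alongside.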